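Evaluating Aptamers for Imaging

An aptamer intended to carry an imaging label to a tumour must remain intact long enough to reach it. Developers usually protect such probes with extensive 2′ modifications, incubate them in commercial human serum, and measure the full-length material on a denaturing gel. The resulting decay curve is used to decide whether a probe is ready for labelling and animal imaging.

Test the probe beside a clinically validated aptamer of similar chemistry in at least three separate human sera, none heat-inactivated. Sample at 0, 5, 15 and 30 minutes, then at intervals up to 24 hours. Within each serum, divide the probe's half-life by the comparator's. Accept a probe that scores one or higher in the most degradative serum and outlasts the imaging window in the rest.

A fixed threshold in one serum is unreliable because changing the serum can alter half-life more than tenfold. Even an approved drug's oligonucleotide may last a day or only minutes.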